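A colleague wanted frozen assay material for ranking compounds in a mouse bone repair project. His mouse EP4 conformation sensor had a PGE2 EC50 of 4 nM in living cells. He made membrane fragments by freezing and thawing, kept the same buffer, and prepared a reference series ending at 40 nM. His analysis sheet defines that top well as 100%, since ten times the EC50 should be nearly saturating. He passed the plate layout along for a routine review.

The series needs to go much higher. Prostanoid receptors often bind ligands more weakly once cells are broken, even in identical buffer. An unamplified sensor offers no protection, because affinity itself changes. He should plan for a membrane EC50 roughly 10 to 30 times higher, or 40 to 120 nM. His top well would then give only a quarter to a half of maximum, inflating every response normalized to it.

He should use eight half-log points from 1.2 nM to 4 µM, solubility permitting. If he has a spare aliquot, he can first apply 40 nM and then a saturating dose. Dividing the first response by the final one gives f, and EC50 = 40 nM × (1 − f)/f for a Hill slope of one. He can recentre on that estimate.

The loss has not appeared consistently across laboratories, and applying it to this mouse construct is an extrapolation. He should therefore measure living cells in parallel, confirm both plateaus before normalizing, and label each EC50 with its preparation.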